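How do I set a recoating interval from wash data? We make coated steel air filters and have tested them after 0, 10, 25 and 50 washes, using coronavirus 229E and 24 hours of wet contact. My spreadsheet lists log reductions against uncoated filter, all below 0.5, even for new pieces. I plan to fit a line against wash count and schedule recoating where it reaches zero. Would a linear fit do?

First rerun with three sterile plastic dishes, inoculated, covered, incubated and recovered exactly like the filters. Plastic minus uncoated, in mean log titre, shows what steel removes beyond natural decay. This can reach several logs, hiding both a working coating and its wear, so your line could mean little.

If the steel is active, switch to 75 µL left uncovered in a safety cabinet until dry, about three hours. Confirm that uncoated filter now matches plastic, then fit uncoated minus coated against washes. The resulting interval applies to that drying exposure.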